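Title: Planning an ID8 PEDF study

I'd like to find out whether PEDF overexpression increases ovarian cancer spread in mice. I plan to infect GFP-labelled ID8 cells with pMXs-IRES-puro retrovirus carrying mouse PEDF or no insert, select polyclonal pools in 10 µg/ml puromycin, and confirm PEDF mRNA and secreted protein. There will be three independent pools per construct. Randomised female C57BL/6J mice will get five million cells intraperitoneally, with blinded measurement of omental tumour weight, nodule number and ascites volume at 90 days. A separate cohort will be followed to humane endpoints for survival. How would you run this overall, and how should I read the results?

Run it as designed. Consistently greater tumour burden with the PEDF pools than with the empty-vector pools would mean that PEDF overexpression increases intraperitoneal growth and spread in this model.

Retroviral integration and selection can alter a cell's behaviour, but your controls undergo the same infection and puromycin treatment. Each polyclonal pool also contains many integration sites. For a chance insertion to mimic PEDF, aggressive clones would have to dominate repeatedly in the three PEDF pools and not in the controls. That is unlikely, so your design already deals with it.

Make the pools in parallel from the same GFP-labelled stock, at similar infection efficiencies, and select until uninfected cells are dead. Confirm PEDF mRNA and secretion close to injection, check for mycoplasma, and record growth rates in culture. Inject cells matched for passage and viability, and mix the groups across cages.

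Choose one primary outcome in advance, such as omental weight. Roughly four or five mice per pool in each cohort is a reasonable starting point, to be refined using your own variance estimates. Plot the pools separately and include pool as a random effect, since mice given the same pool are not independent tests of the construct. ID8 ascites can develop before day 90, so monitor closely and decide beforehand how early euthanasias will enter the analysis. Use Kaplan-Meier curves for survival, with a comparison that also accounts for pool.

Heavier omenta, more nodules and more ascites, together with shorter survival, would be strong evidence that PEDF promotes progression. Heavier omenta without more nodules would favour increased growth over increased seeding. Lower burden would indicate suppression, and a difference confined to one pool should not be credited to PEDF. If the groups look alike, the confidence interval will tell you how large an effect you have excluded.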